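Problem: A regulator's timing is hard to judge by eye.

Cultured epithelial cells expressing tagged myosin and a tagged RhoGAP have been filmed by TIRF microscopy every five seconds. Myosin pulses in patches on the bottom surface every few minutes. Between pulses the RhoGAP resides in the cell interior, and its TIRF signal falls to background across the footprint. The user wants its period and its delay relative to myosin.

Most people would outline each cell, plot the mean intensity of both channels, and cross-correlate the traces. That is the right approach for these movies.

It fails when a protein already in the imaged plane gathers into a patch while the rest of the plane dims, leaving the average unchanged. Such a protein has to be measured in a small region where myosin collects. Here, however, the footprint is at background between pulses, so there is no surface pool to rearrange. The RhoGAP enters the thin illuminated layer from the interior, and the whole-cell mean records that gain.

1. Outline each cell's footprint, following any movement, and use the same outline for both channels.
2. Extract the mean intensities in every frame and subtract background measured in a cell-free area.
3. Correct each trace for bleaching and normalize it to its mean. An uncorrected decline in both channels can produce a correlation unrelated to pulsing.
4. Calculate the autocorrelation of each trace. The first peak at a nonzero lag is the period. Use recordings that span several cycles.
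5. Calculate C(τ) = corr[myosin(t), RhoGAP(t + τ)]. The position of the peak nearest zero is the delay, and a positive value means that the RhoGAP arrives after myosin.
6. Convert to phase, if needed, as 360° × delay / period. This helps when cells cycle at different rates.
7. Image an inert fluorophore under the same conditions. TIRF intensity is sensitive to distance from the glass, so contraction alone can change brightness.
8. Where an antibody is available, stain cells at different pulse stages to confirm that the endogenous protein behaves like the tagged one.

Report the periods and delays cell by cell, along with the five-second frame interval.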